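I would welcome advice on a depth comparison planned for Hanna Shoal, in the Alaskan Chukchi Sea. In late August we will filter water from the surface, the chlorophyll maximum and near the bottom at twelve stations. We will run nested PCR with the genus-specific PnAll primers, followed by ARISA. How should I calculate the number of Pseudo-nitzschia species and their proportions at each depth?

Expect a peak at 190 bp, and never count it as Pseudo-nitzschia. It belongs to Fragilariopsis oceanica, which this assay commonly amplifies from Alaskan water. Including it adds a species and lowers every true proportion. Its share tends to be greater in colder, saltier water, so the error could pass for a depth pattern.

1. Calibrate with sequenced products, because raw sizes can read about 4 bp short. Work at 1 bp resolution and sequence common peaks.
2. Assign P. pungens (142 bp), P. obtusa (147), P. seriata (150 and 151 together), P. delicatissima (168), P. arctica (178) and P. granii (180). Length alone cannot rule out P. australis at 150. Apart from 190, leave other sizes unassigned.
3. Start by trying confirmed species alone, both for the count and for the summed area you divide by.
4. Recalculate with every peak. If the values and depth trends hardly change, your conclusions do not depend on this choice.

Draw your depth profiles for confirmed species, say so in the caption, and show the F. oceanica and unassigned fractions of total signal next to them.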